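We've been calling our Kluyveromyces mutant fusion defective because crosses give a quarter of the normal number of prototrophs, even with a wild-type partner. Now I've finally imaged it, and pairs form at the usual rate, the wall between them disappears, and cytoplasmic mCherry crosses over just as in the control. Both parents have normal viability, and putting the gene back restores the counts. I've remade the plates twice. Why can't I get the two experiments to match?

The experiments can both be right, because they measure different steps. Your imaging shows that cell fusion works, whereas a prototroph also needs nuclear fusion and a zygote that produces viable diploid buds. The count is fusion multiplied by outgrowth, so with normal pairing and fusion, your zygotes yield prototrophs about a quarter as often as the control's. My best bet is a karyogamy defect. The rescue ties the phenotype to your gene, so I'd stop remaking plates.

These are the possibilities, likeliest first:

1. The nuclei fail to meet or fuse. Such zygotes mix cytoplasm but bud off haploids, which fail selection. A wild-type partner doesn't always rescue this, as with Saccharomyces kar1 mutants. Label the parental nuclei with differently coloured histones, or start with DAPI. Nuclei that stay apart suggest a congression or microtubule problem, while nuclei that touch but remain distinct suggest failed envelope fusion.
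2. The nuclei fuse, but the zygotes die or fail to resume budding. Normal parental viability doesn't exclude this. Look for a single nucleus followed by arrest, lysis or a failed first division.
3. Diploids form but grow poorly on selection or are unstable. Incubate the plates a few days longer, then compare the plating efficiency of established mutant-cross and control diploids on rich and minimal media. Kluyveromyces diploids can sporulate readily, so keep the time on mating medium short and matched.

For the next attempt, run mutant, wild-type and complemented strains against the same partner, and add a cross with both parents mutant. Sample when zygotes first appear and again about two and four hours later, scoring nuclei in around 100 zygotes per cross. Restrict scoring to pairs that have shared mCherry, and note budding, since a zygote in mitosis also has two nuclei.

If imaging is ambiguous, micromanipulate 30 to 50 zygotes per cross onto rich medium and replica plate the colonies to test their markers. Colonies with parental markers support failed karyogamy, no growth supports zygote arrest or death (with or without nuclear fusion), and normal numbers of prototrophs point to the original selection step.

For now, I'd describe the mutant as having reduced diploid formation with normal cell fusion.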